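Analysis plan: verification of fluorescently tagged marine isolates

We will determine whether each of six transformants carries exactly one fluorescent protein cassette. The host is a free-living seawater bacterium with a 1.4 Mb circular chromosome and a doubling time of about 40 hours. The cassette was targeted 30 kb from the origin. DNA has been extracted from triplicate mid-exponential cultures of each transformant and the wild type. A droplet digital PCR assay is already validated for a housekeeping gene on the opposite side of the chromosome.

Copy number will be reported as cassette/neighbor, using a single-copy gene within 10 kb, outside the homology arms and absent from the vector. The existing reference is unsuitable alone because ongoing replication could make one cassette read around 1.5. A 40-hour doubling time does not exclude this, since replication may occupy much of the cycle. Evidence across species is limited, so we will measure neighbor/housekeeping gene in wild type and transformants instead of assuming a fork speed. Wild-type native site/neighbor replicates will define the single-copy range, and clones reproducibly above it will be tested for extra insertions.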